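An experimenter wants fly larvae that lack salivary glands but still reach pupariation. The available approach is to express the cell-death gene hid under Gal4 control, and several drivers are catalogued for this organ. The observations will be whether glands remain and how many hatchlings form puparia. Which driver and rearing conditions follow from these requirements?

Hid acts wherever Gal4 is active, so survival requires sparing every vital tissue. Glandless larvae can pupariate, yet AB1, C147, T155 and 34B leave no survivors with hid. By inference, those drivers kill elsewhere too.

Unheated, GawB-derived hsp70-Gal4 shows detectable larval activity only in salivary glands. Therefore, cross it to UAS-hid. Heat would spread expression, so rear at 25°C and stay below 30°C. Gland loss probably reduces food lubrication, so provide fresh, moist yeast paste. The evidence is qualitative, so confirm both missing glands and pupariation yourself.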